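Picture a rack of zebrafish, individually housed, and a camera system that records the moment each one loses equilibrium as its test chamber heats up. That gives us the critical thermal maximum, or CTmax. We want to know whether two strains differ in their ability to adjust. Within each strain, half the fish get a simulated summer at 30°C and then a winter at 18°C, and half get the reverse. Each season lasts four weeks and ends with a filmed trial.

You might expect those mirrored schedules to cancel any effect of history. But history seems to act in one direction. A fish acclimated and tested warm can retain about a degree of extra tolerance after a month of cold, while winter leaves no obvious mark on summer readings. So your summer-first fish look less flexible. Average the schedules and you still have half the error. The best camera cannot help, because the effect is in the animal.

What should you do? Give everyone winter first, and hold some controls at one temperature to catch aging and retesting effects. If you need both schedules, stretch the winter that follows summer to six or eight weeks.

Then, within each strain, fit `CTmax ~ temperature * order + log(mass) + sex + (1 | fish)`. Compare the orders in winter, and again in summer, with confidence intervals. If they separate only in winter, take each strain's mean response from the first season's trials. Do make that check, because this reasoning comes from killifish, and the remedies haven't been validated.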